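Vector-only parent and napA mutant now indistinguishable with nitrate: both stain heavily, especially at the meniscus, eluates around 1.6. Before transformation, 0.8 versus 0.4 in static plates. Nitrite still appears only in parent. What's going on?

My best bet is that the vector or its selection has thickened the meniscus ring in both strains, hiding a nitrate effect on the oxygen-poor bottom. Dissolving the stain sums both regions, and Nap probably matters little in the aerated ring. The nitrite result argues that the mutant still lacks Nap activity.

Before adding solvent, photograph wells from the side and below, and score ring and bottom separately. For numbers, quantify the bottom images, or try dissolving just the bottom in 50 µL of 30% acetic acid for 15 minutes, then the walls in 250 µL. That split is unvalidated, so check that it clears the bottom, spares the ring and sums to parallel whole wells after volume correction.

For the extra staining, I'd consider these causes:

1. The antibiotic is stimulating attachment, as several can at levels that cells tolerate. Keep selection in the overnight cultures, then wash the cells and assay without it. Plate recovered cells with and without antibiotic to check plasmid retention.
2. The vector or an accompanying change, such as inducer, solvent or slower growth, is responsible. Match additives and starting densities across strains. If the vector alone does it, move to a lower-copy backbone or single-copy chromosomal complementation.
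3. The assay has reached a ceiling. A reading of 1.6 is within range for many readers, but dilute the eluates fourfold to check. If the corrected values separate, the problem is optical. If they don't, the biofilms may still have plateaued, so sample earlier.
4. Something else changed between experiments, such as the plates, medium, stain or aeration. In that case, the untransformed strains will now stain heavily too.

One experiment should separate these. Run the untransformed pair without antibiotic beside the vector pair with and without antibiotic, all with and without nitrate. Use three independent transformants per strain, include stained medium blanks, and record OD600 before washing. Stain one plate at your usual time and another at about half that.

If dropping the antibiotic restores roughly 0.8 versus 0.4, run the complementation that way, provided the plasmid is retained. If only the untransformed pair shows the gap, suspect the vector. If neither does, go back to the freezer stocks and original materials, and try anaerobic incubation to make growth depend more on nitrate. Judge complementation on a measure that separates the vector controls, which may be the bottom alone, and confirm it by nitrite production.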